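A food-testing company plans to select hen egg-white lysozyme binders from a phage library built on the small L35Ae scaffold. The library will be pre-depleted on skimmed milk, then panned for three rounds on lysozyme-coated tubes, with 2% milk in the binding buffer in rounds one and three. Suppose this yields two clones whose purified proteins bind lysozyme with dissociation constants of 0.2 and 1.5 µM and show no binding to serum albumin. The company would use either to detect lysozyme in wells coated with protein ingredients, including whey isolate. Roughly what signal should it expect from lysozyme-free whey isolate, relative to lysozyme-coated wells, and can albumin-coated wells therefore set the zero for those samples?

A signal in a whey well means that the binder has stuck to something, so we need to ask what besides lysozyme could hold it. General stickiness is one possibility, but the lack of albumin binding argues against that. Detection reagents sticking to the plastic would show up in albumin wells too, so that blank would handle it.

A lookalike protein is harder to exclude. Whey isolate commonly contains around a fifth α-lactalbumin, which shares lysozyme's fold and over a third of its sequence. Despite the name, it is unrelated to serum albumin, so the albumin result tells us nothing about it. It is acidic whereas lysozyme is basic, which helps discrimination, but a small binder needs only one similar patch.

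Shouldn't the milk have removed such clones? It should have worked against them, since 2% milk powder supplies roughly 15 µM α-lactalbumin as a competitor. However, a milk-coated depletion surface presents mostly casein, and round two has no competitor. Even in the other rounds, phage can rebind to densely coated lysozyme, or hold on through several displayed copies. Competition therefore lowers the recovery of cross-reactive clones without guaranteeing their removal.

Now consider the final assay, where α-lactalbumin is itself packed onto the plastic. At 1 µM binder, the tighter clone would fill about 80% of lysozyme sites. Even with thirtyfold weaker binding, it would fill about 15% of α-lactalbumin sites, giving a few percent of the lysozyme signal, enough to mimic trace contamination. A clone that barely distinguishes the two would give far more.

Plan for real background from lysozyme-free whey, from a few percent of the lysozyme signal to the same order as it, depending on the clone. Cross-reaction with α-lactalbumin is unproven and its size uncertain, but the risk is too substantial for albumin wells to set the zero. Set each clone's zero with matched, lysozyme-free whey isolate.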